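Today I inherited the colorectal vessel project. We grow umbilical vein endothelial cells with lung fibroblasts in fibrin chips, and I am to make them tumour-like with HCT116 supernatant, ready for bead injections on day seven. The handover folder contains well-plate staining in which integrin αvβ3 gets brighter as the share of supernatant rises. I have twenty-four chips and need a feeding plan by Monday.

I am tempted to copy the brightest well, but a monolayer has no lumens to keep open. At half supernatant or more, I would gain integrin while distorting the vessels that must carry my beads. At two-thirds, the gel might leave the walls altogether. Flow through the chip has to decide the dose, and I will begin at one-third.

Everything gets complete medium for the first day. My default is then to drop VEGF and FGF, controls included, since that is the schedule behind the one-third recommendation. Supernatant goes in at 48 hours, with other supplements kept at their usual final concentrations.

Could our cells prefer keeping those factors? Unconditioned networks can perfuse that way, so I will cross withdrawal and continuation with zero and one-third supernatant, using four chips each. The other eight will cover one-quarter supernatant and matched cell-free medium, because the ceiling is only qualitatively established and carried-over serum could matter.

At 168 hours, 70 kDa dextran goes in before any beads. If it cannot cross the conditioned networks, or their gels detach, I will dilute further.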